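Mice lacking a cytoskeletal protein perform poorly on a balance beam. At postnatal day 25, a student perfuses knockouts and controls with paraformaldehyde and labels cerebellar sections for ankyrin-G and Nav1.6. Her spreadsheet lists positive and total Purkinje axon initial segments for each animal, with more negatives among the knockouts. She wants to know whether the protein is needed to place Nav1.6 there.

Negative scores have two sources, so that observed negatives = segments without channel + segments whose channel was missed. The genotype difference is therefore a real difference plus a difference in misses. Paraformaldehyde and weak antibodies can cause misses unequally, even on slides stained together. That second term can account for the entire deficit, so these counts cannot establish even a lowered level.

To isolate the first term, shrink the second. Fix new mice in 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and use a better antibody, piloted on controls. Almost all normal segments contain Nav1.6 at this age, so more than a few control negatives means detection still needs work.

The total must also contain the right objects. Granule layer ankyrin-G confuses identification, so select segments by the Kv1.2-positive pinceau surrounding them, provided both genotypes have pinceaux. Compare 100 × positives / selected segments across animals.

Evidence does not yet separate the fixative's effect from the antibody's. Running both fixatives with one antibody and landmark would do so.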